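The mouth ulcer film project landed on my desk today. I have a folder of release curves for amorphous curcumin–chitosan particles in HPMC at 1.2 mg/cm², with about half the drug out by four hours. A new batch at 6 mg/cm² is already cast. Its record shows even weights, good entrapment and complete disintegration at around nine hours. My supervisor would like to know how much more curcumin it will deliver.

Nine hours is a long time for a gel to hold amorphous nanoparticles. They can dissolve faster than drug leaves, so at five times the loading, curcumin may precipitate before getting out. The answer to "how much more" could be "less."

The old film releases about 0.6 mg/cm². Higuchi scaling would promise 1.3, and even promising 0.6 is unsafe. My working expectation is a few percent, perhaps 0.2 mg/cm². That rests on thin evidence and an inferred mechanism, so I'll measure before quoting it.

I'll run both batches together, with low standards and barely diluted samples, and plot mass per area beside percentage. If the new curve flattens below the old, I'll verify that the medium can dissolve the full dose, then assay the leftover gel and take its diffraction pattern.

Meanwhile, I'll order hydroxypropyl starch, since a matrix that breaks up sooner is my best prospect for recovery. Trading glycerol for propylene glycol is unlikely to help, and a little alginate can cost entrapment without fixing high-load release.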